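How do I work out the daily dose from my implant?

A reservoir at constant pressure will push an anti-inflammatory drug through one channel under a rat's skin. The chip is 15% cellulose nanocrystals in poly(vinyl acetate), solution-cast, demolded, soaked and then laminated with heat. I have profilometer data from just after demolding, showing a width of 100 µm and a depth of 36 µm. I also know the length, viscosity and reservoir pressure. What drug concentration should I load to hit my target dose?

You can't set the concentration from those scans. Lamination after soaking typically leaves such grooves at a quarter to half of their original depth, so you could deliver a seventh of the intended dose or much less. A channel that wide may also shut completely in the animal.

Rebuild it about 50 µm wide. Before demolding, hot-press the dried film on its mold (90 °C, one hour, between PTFE sheets), and do the same to the cover on its slab. Find the gentlest pressure that gets samples through lamination intact. Then soak overnight in 20 °C deionized water and laminate at 50 °C for 15 minutes.

Slice some finished chips to obtain the real height h and width w. Flow is Q ≈ ΔP·wh³(1 − 0.63h/w)/(12μL), with pressure difference ΔP, viscosity μ and length L. Your concentration is the daily dose divided by the daily volume.

Confirm that volume by collecting the outflow, since the equation is rough for deformed openings. Long-term support for 50 µm channels is limited, so measure flow again after explanting.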